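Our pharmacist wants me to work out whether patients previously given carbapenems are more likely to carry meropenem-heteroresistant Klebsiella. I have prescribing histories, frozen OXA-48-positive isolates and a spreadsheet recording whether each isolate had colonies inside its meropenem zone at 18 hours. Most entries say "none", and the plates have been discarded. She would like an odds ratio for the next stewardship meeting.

My outcome column is not ready. These producers may need 40 hours to show inner colonies, so treating "none" as negative could distort the odds ratio. I will recode those entries as undetermined and retest the stocks, reading each plate at 18–20 hours and again at 40. A susceptible control and meropenem–avibactam disks will stay in equally long to check drug decay and enzyme dependence. Provided the control zone stays clear, same-species colonies at either reading count as positive, and zones empty at 40 hours as screen-negative. Only then will I calculate the association, labelling it as based on an unconfirmed screen.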